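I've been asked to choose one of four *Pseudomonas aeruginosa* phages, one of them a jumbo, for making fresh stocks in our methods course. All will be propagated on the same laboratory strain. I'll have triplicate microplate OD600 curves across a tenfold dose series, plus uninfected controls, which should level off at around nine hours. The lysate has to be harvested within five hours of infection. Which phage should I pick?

The jumbo makes me pause over the usual virulence index. Some jumbo phages of this species don't lyse a culture until the control is already stationary, and the index has stopped counting by then. If I were mapping host range, I would integrate over 24 hours to avoid throwing such a phage away.

But I have to harvest by hour five. Fast lysis of this one strain is exactly what I'm selecting for, and a phage that clears it overnight deserves a low rank for this job.

So I'll subtract blanks and integrate each curve from infection until the control enters stationary phase. At each dose, I'll take one minus the ratio of infected area to control area. Then I'll plot those values against log₁₀ of phages per cell and divide the area under that plot by the largest area possible over the same doses.

That gives me the conventional index for each candidate. I'll take the highest scorer whose curve shows clearing within five hours at the dose the class will use.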